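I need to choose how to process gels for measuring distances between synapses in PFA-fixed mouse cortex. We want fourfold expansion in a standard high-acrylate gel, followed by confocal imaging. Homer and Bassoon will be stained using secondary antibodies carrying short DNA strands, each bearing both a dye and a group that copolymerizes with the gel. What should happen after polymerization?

Softening will destroy the molecules that positioned my labels. That can drain away signal wherever those molecules are also the labels' sole attachment. It's the reason to leave HaloTag sections unsoftened for twofold work, using light anchoring, a high-acrylamide, low-acrylate gel and three hour-long water washes. That method has mixed results between labs, and needs checking on one section.

But my dyes will have their own connection. Each sits on DNA that is built into the polymer, and protease doesn't cut DNA. Once the gel sets, the antibody is no longer needed to hold the dye, so digesting it can't break that link. At fourfold, softening also helps the tissue expand evenly.

I'll use the standard proteinase K digestion, wash in water until swelling stops, and divide my distances by the measured expansion factor.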